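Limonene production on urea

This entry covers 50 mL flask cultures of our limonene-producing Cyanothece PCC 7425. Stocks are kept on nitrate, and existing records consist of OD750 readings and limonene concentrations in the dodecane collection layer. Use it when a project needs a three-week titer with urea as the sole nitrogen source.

A titer builds up as cells release limonene into dodecane, so it depends on growth as well as capture. Dodecane barely affects this strain on nitrate but inhibits dilute urea cultures, making immediate addition a net loss.

1. Supplement nitrogen-free BG-11 with 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride to supply carbon and calcium.
2. Wash cells twice in nitrate-free medium to prevent carryover. Inoculate at OD750 0.15 with 1 mM urea.
3. Grow without dodecane for 72 hours at 30°C and about 19 µmol photons/m²/s. This wait matters most, because it lessens the setback while probably sacrificing little limonene.
4. Add 10 mL dodecane and leave it on to collect product.
5. Feed 1 mM urea about every four days, since doses above 2 mM shorten healthy growth.
6. Divide all recovered limonene, including withdrawn samples, by 0.050 L.

The best wait is not established. Whenever the medium changes, compare immediate, delayed and no dodecane in triplicate, because tolerance may change too.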